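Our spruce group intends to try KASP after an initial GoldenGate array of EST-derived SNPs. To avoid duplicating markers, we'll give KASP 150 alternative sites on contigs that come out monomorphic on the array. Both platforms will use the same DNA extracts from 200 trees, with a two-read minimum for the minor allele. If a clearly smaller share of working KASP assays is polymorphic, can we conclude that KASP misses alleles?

Differences between samples would be most people's first objection, but you are using identical extracts.

However, your second method inherits its test cases from sources that have already produced a wrong prediction. Other predictions from those sources are likely to be poorer than average, and whichever method receives them will look worse.

Your sources are alignments, where a few faulty reads or a rare haplotype probably account for several apparent SNPs at once. KASP could correctly report these sites as invariant, and you would reject a sound platform.

In fish EST panels, monomorphism carries over strongly along a contig, cutting the yield of retries to about two-thirds of normal. Assay failure barely carries over, so failed contigs do about as well as untried ones. For spruce this is only a suspicion, but it is enough to block your conclusion.

Run KASP on some SNPs that the array shows to be polymorphic, and compare calls tree by tree. Also include untried and failed contigs, avoiding failed oligo sites, and calculate assay success and polymorphism for each history, with binomial confidence intervals. If contig history is responsible, the known SNPs should agree and the deficit should be concentrated in the monomorphic group.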